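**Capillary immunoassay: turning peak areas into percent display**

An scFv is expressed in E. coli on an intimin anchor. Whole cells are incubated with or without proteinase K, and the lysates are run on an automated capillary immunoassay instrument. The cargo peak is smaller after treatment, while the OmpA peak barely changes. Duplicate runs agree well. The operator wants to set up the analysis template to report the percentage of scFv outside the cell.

Add an assay for a soluble periplasmic protein such as SurA, and count only cargo loss that clearly exceeds the loss of that protein. A fusion that is hard to export can weaken the outer membrane and admit the protease. OmpA may stay almost intact while nearly half of a soluble internal protein is digested, so the cargo peak can halve with little or no display. Precise peak integration does not remove this error.

1. Divide each induced culture in two. Give one portion 100 µg/ml proteinase K and the other buffer for 30 minutes at 37 °C, then add PMSF to both.
2. Measure cargo, OmpA and SurA in these same lysates. An empty-vector sample cannot show damage caused by the fusion.
3. Divide treated by mock peak area to obtain F for the fusion and S for SurA.
4. Have the template return "exposure not demonstrated" when F and S agree within the variation between replicate cultures. Mark earlier partial digestions controlled only by OmpA as "undetermined".
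5. When F is clearly smaller than S, report 1 − F/S as a rough exposed fraction. This correction is unvalidated and assumes equal loss of internal fusion and SurA.
6. If S is low, withhold the percentage and try weaker induction or a 60-minute digestion on ice.
7. Confirm by immunofluorescence of unpermeabilized cells, with displayed and periplasmic controls. A negative stain alone may mean that the epitope is hidden.
8. Look for elongated cells by phase contrast, since growth curves can miss stress.

Do not store a fixed background value in the template. The evidence for this effect covers few constructs, and leakage varies among them, so measure S each time. If protease-sensitive SurA is fully retained, leakage matters little. Resistant cargo can make display read too low, and shed cargo must be sought in the medium.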